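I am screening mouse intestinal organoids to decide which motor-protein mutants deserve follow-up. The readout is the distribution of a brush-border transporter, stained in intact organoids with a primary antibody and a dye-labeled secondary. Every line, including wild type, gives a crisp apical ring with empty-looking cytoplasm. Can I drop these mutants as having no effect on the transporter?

Keep them for now. Blank wild-type cytoplasm cannot reveal a loss in transit, and weakened delivery may still label the ring. Restain with biotinylated secondary, then avidin-biotin-peroxidase complex, then fluorescent tyramide, washing between them. Adjust on wild type until cytoplasm exceeds background without the reaction plateauing, and develop every line identically. Check specificity with transporter-deficient and no-primary organoids. Score cytoplasm in relative terms, because amplification is nonlinear. Run your original stain alongside, both to score the ring and to check the benefit, which is unproven for this target.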